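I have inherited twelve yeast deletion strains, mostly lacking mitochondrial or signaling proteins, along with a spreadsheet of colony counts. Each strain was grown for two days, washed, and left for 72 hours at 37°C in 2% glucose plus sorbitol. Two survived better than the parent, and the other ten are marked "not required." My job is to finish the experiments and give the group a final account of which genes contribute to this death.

Two glucose concentrations can kill the parent equally while allowing very different rescue. Killing tends to bottom out around 10 mM, and this spreadsheet was collected at 110 mM, where a deletion worth nearly three logs of survival can look useless. I therefore have ten unresolved genes. The two hits don't reassure me, because some deletions protect at either dose while others are masked. Repeating the same assay would only reproduce the masking.

First I'll put the parent through 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Every tube will get washed 48-hour cells at OD600 1.3 and 2% sorbitol, for 72 hours at 37°C. I need my own curve because the expected threshold comes from a single background. I'll plate enough suspension to tell a real plateau from simply running out of colonies.

Next I'll pick the lowest concentration on that plateau and run all twelve mutants and the parent there, with a fresh 110 mM set alongside. This is the experiment most likely to change our answer, so my independent replicates belong here.

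For each tube, S is final CFU divided by initial CFU. Protection is log10(S_deletion / S_parent), using the parent at the same dose. I'll put confidence intervals on each value and on the low-minus-high difference, since significance at just one dose doesn't establish that the doses differ.

Before trusting a new hit, I'll verify that its low-dose supernatant still contains glucose. I'll also stain one-hour samples for reactive oxygen and with propidium iodide.

My final table will distinguish protection at both doses, dose-dependent protection, and no protection detected at either. Even that last group could contain modest effects. It is tempting to say that high glucose overwhelms individual pathways, but I'll mark that as a hypothesis, because these counts won't establish it.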